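A marker is known to be specific only among the populations that someone has checked. Elsewhere, others may join the count.

Axon growth from cultured retina is often measured as the area stained for βIII-tubulin. After a loss of blood supply, however, more glial support cells crawl out of the tissue, and some carry that protein. The stained area then overstates regeneration.

The Legiolert water test treats brown or cloudy wells as Legionella pneumophila. Other bacteria can give the same appearance, so a tap that they colonise looks heavily contaminated. Here too, it takes an unrelated identifier, such as species-specific PCR, to expose the error.

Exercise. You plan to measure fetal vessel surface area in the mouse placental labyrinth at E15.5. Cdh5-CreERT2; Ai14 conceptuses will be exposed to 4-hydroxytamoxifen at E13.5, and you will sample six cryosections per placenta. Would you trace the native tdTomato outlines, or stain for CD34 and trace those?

Solution. Red outlines correspond to stained area or cloudy wells: they get counted whatever produced them. The possible counterpart of the glia and stray bacteria is trophoblast, which surrounds maternal blood. Including it would overestimate fetal surface.

After an E10.5 pulse, tdTomato at E12.5 marks most fetal endothelium and about 70% of blood progenitors, but also sinusoidal giant cells and syncytiotrophoblast I, probably because they express Cdh5. Layer II is unlabelled. Maternal spaces consequently have red borders. Suspect this at your later stage, although its extent is unknown.

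Trace CD34. On adjacent sections, stain MCT1 for layer I and MCT4 for layer II, and check by confocal microscopy for red on the maternal side of MCT4. Unlike separate wells, these layers lie tightly together, so don't simply erase pixels near trophoblast staining, which could remove real endothelium.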